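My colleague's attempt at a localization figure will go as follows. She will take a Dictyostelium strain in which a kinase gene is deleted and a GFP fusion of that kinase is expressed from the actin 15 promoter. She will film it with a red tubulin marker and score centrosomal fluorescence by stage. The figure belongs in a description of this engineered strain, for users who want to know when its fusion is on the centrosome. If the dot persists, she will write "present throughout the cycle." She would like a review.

The plan is sound. Strong expression causes trouble when a fusion stands in for the native protein. In Dictyostelium, overexpressed Nek2 and Plk fusions are centrosomal all cycle, whereas knock-ins are detectable there only around mitosis, so questions about native timing call for a knock-in.

Her figure, however, describes the fusion in the very strain that its readers will use. Whether the dot owes its timing to abundance, to the tag or to the kinase's ordinary behavior, it is where that fusion really is in those cells. She is observing the thing she wants to describe, and she can proceed in the usual way.

First, she should settle log-phase cells in a glass-bottomed dish for at least 30 minutes. She should then change to LoFlo medium at pH 6.5, with PenStrep, and leave the dish in the dark at 21 °C for at least 17 hours. Just before imaging, she should replace the medium with LoFlo containing 2 mg/mL ascorbic acid.

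Next, she should record both colors on the spinning disk. About ten slices spaced 0.3 µm apart, taken every 15 seconds, make a good starting point. The recordings should cover interphase, division and the return of the daughters to interphase.

For the analysis, she should locate each centrosome in the tubulin channel and compare the green signal there with the nearby cytoplasm. Setting microtubule breakdown as time zero lets her align the divisions and score each stage across cells.

Finally, she should assemble a representative image series with the stage scores beneath it. I would approve the experiment as proposed, and a dot at every stage should go into the strain description as "present throughout the cycle."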